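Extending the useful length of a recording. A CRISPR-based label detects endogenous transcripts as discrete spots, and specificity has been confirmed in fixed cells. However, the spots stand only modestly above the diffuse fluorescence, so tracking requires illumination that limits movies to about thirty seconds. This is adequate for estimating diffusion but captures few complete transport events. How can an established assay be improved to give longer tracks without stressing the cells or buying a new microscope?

I would reduce the diffuse background first, because unbound label adds noise that you are currently overcoming with light. Sort for dimmer cells or use a weaker or inducible promoter, keeping the guide in excess. Try a three- to tenfold reduction and choose the level with the best spot contrast. For cytoplasmic transcripts, a nuclear localisation signal can help hold spare label away. If you use dCas9 and nucleoli are bright, guide may be limiting, so test whether three to six complete U6 guide cassettes on one plasmid improve contrast.

Then spend the light more slowly. Directed transport can often be followed at two to three frames per second. Keep exposures around 50 to 100 ms, with illumination off between frames. Going from ten frames per second to two turns thirty seconds into roughly two and a half minutes for the same dose, provided spots are sparse enough to link. Record short, fast bursts separately for diffusion. If your microscope allows inclined illumination, use it, and switch to phenol red-free, low-fluorescence medium.

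If that is insufficient, increase the signal per transcript. Additional guides are the simplest route, while HaloTag with a dye such as JF646 offers better photostability and gentler excitation. SunTag gives greater amplification, but its bulk can alter transport or cause clustering.

Compare each change with your present assay for track length, speed and cell health, and repeat the fixed-cell specificity check whenever the label changes.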